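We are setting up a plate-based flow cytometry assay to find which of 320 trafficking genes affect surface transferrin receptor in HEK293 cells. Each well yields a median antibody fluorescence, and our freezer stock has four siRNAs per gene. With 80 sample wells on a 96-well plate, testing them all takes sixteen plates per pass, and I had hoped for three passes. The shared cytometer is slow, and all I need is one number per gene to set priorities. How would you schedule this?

You can bring the main screen down from 48 plates to eight by putting each gene's four siRNAs together and making two passes. Pools can give a ranking as reproducible as the one you would get by averaging separate wells. Your largest error is likely to be unintended silencing by particular sequences, which happens in the cells whatever instrument reads them. A third pass would carry the same error.

First, prepare equal-part mixtures without raising the total dose. If you normally transfect at 20 nM, use 5 nM of each. Distribute the genes randomly over four plates, with controls on every plate.

Second, transfect and read that set on two separate occasions. Compare the passes and investigate any plate that disagrees.

Third, let y be the log2 of each well's median fluorescence, provided the values are positive. Calculate z = (y − m)/(1.4826 × d), where m is the median y of that plate's 80 sample wells and d is their median absolute deviation. This presumes that most knockdowns leave the receptor nearly unchanged. With a trafficking library, confirm that m lies near your non-targeting controls.

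Fourth, set your priorities by each gene's average z across the passes.

Fifth, use the freed cytometer time for sequences you have not yet tried, beginning with the strongest genes. Run these one per well against non-targeting controls, since even a pool that scores twice may be acting through the wrong transcript.

The case for pools rests on limited imaging work, and not every lab finds the same, so test it on your assay. Take a random subset through both formats twice, and build reference scores by averaging another supplier's independent siRNAs. Correlate each format with that reference, then bootstrap the genes to see how uncertain the gap is. Both correlations will probably be low. Pay for separate wells only if their advantage is clear.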